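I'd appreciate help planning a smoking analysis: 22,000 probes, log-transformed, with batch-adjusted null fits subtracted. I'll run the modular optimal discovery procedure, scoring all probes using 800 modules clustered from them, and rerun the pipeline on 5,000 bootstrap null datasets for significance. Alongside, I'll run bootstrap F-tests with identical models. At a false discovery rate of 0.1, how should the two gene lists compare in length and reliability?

The detail that stands out is that the modules are learned from the same probes they then score. Each probe helps shape a pattern it is compared against, so even pure noise will score somewhat better than it would against independent modules. With 800 modules, there are only about 28 probes per module on average, so that contribution is not zero.

For this to inflate significance, however, the observed scores would have to enjoy an advantage that the null scores lack. You are rerunning the pipeline on every bootstrap dataset, so the null probes also get to build their own modules and be scored against them. The benefit of fitting noise is therefore built into the reference distribution, and I would not expect it to undermine your false discovery rate. Five thousand iterations also give ample p-value resolution.

The difference between the methods should mainly be one of power. The F-test judges each probe alone, whereas mODP gives extra weight to a probe whose pattern recurs across many others. Smoking tends to shift groups of genes together, such as those in xenobiotic metabolism, oxidative stress or inflammation, depending on the tissue. Subtracting the null fits helps the modules reflect those shifts instead of baseline expression or batch. Because both tests use the same models and bootstrap calibration, the comparison is fair.

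I would expect the mODP list to be longer, possibly substantially so, although the margin depends on how much shared signal there is. It should contain most of the F-test hits, plus probes with modest but commonly shared effects. The two lists should be similarly reliable overall, with roughly 10% or fewer of each expected to be false. The longer list will carry more false positives in absolute number, along with many more true ones.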